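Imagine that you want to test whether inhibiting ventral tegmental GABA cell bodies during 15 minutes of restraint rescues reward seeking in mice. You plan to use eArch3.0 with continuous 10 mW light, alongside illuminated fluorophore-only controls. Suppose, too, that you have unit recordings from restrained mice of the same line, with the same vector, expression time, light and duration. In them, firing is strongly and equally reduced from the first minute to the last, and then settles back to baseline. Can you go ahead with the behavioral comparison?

Some of you will want to change the opsin, so let us recall when that is sensible. In restrained mice given 10 mW over these cell bodies, eArch3.0's effect on accumbens oscillations falls away over a minute, and eNpHR3.0's carries on for thirty. Starting from nothing, you would choose eNpHR3.0, since a long eArch3.0 session might sell these neurons short. And because different laboratories see different things, you would check firing across the whole exposure.

Now look at what we supposed. You already have that check. It measures the neurons themselves, in the right behavioral state, at your power and for your full 15 minutes. Suppression is as deep at the end as at the start, and there is no rebound. You have no fading to correct, and switching would trade a validated tool for one that you would have to validate afresh.

So keep eArch3.0, run the restraint sessions, and compare reward seeking between the opsin and control groups in the ordinary way.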